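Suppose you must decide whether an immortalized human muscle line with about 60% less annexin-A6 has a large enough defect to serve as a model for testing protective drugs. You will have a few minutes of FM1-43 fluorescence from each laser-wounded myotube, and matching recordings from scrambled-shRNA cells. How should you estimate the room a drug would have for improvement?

About half of such knockdown traces are unclassifiable, yet most wounded cells detach within an hour, while few controls do. Counting clear dye failures can therefore shrink the apparent defect and make you reject a useful model. It follows that you need a later outcome. Labs differ on this, so inspect your own traces. If they are ambiguous, map wounded and unwounded cells of both groups on gridded dishes, and calculate missing divided by mapped for each at one hour. Stain for viability, since detachment alone cannot prove failed repair. Judge the model on wound-dependent loss, viability and dye together.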